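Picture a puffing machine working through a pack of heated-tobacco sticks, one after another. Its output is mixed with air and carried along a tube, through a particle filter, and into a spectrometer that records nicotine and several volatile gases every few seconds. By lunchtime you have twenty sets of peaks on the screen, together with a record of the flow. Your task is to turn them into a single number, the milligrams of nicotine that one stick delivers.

Build that number from the first few sticks on a clean path, while nicotine still arrives together with the volatile gases. Your instinct will be to let the system settle. But the film forming inside the tube and filter can act as a growing sponge for nicotine, shrinking and delaying its peak. Wait for a plateau, and you may be measuring only what the sponge lets through. This can happen on equipment that reads cigarettes steadily.

So use acetaldehyde as your clock. Against stick number, plot how long nicotine peaks after it, and plot the yield. Yield is the whole area under the mass concentration curve, above background, multiplied by total diluted flow at the same temperature and pressure. Cut the series just before either plot starts drifting. Then clean the line, replace the filter, and repeat in short runs, reporting the mean and spread of the run averages.

Three or four sticks is only a starting guess, because the onset is poorly established. Confirm on your own rig that cleaning brings back the original peak, and check recovery against pads.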